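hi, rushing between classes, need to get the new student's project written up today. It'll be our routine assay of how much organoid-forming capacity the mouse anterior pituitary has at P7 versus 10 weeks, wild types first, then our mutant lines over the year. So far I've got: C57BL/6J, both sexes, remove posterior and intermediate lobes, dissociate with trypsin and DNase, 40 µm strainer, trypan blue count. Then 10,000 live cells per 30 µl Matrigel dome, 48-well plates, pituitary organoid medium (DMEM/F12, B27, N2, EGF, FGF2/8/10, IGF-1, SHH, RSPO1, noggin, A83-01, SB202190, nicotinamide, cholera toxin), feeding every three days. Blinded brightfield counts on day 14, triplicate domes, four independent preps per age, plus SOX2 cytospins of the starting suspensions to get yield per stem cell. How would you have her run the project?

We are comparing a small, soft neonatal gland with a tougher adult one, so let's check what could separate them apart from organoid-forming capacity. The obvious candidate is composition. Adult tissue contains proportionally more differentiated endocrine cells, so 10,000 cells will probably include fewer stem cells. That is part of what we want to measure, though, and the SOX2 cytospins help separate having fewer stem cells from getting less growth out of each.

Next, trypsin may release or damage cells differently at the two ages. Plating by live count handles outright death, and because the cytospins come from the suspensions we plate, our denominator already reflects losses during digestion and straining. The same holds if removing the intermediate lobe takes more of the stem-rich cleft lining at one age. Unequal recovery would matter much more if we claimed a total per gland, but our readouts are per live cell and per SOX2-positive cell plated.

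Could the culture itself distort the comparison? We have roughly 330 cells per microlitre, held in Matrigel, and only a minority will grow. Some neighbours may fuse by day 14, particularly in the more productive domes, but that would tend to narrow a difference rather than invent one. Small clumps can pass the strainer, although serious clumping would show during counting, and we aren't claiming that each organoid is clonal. The medium is harder to clear. If it held back one age, would anything in the design tell us? Blinded counts would faithfully record the low yield, and all the domes and all four preps would agree because they share the recipe. The cytospins count stem cells before they meet the medium, so dividing by them would just make suppressed cells look intrinsically poor.

Reasoning only tells us that such a bias could go unseen. Its direction has been observed experimentally: this rich adult recipe suppresses P7 cells. Stripping it down raises neonatal yield many times over with little change in adults, although the evidence is still narrow. As written, we risk concluding that the ages barely differ.

I would have her split every prep between your full medium and the same DMEM/F12, B27 and N2 base containing only EGF, RSPO1, SB202190 and cholera toxin at your current doses. Plate three 10,000-cell domes in each, and make the reduced medium the main comparison once she sees it raise P7 counts while preserving adult counts.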